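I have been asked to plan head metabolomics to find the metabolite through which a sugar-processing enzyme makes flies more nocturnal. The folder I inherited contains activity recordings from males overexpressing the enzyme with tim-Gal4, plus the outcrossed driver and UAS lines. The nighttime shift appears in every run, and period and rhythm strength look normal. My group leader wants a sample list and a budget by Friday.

First I need to test the enzyme against unrelated proteins driven by tim-Gal4. Making an arbitrary protein in clock cells can shift day/night activity while leaving rhythms intact, and neither control in my folder bears that burden. I could spend the whole budget chasing a metabolite that has nothing to do with the behavior.

I will drive the enzyme, a catalytic mutant, lacZ and luciferase, matching background, copy number and, if possible, vector and insertion site. The outcrossed driver and four outcrossed UAS lines bring that to nine genotypes. I will record about 32 males of each together, for five days in light-dark and at least four in darkness.

For each condition, I will calculate (D − N)/(D + N) from each fly's day and night means and apply ANOVA with Tukey's test. The enzyme must differ consistently from both reporters and its parental controls, beyond any differences among UAS-only lines. Blaming catalysis also requires a difference from the mutant at comparable protein levels.

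Friday's budget will make metabolomics conditional on those results. If the reporters reproduce the shift, I will report no evidence of an enzyme-specific effect.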